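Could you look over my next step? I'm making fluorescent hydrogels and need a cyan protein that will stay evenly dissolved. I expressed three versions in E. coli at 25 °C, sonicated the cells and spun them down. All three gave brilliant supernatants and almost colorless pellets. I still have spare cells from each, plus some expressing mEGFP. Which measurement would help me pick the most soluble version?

Calling all three soluble could be a mistake, because aggregates can fluoresce and sonication can disperse them into the supernatant. Rock your spare cells in B-PER mild detergent reagent (4 mL per gram) for 15 minutes, without sonicating. Spin above 20,000 × g for 10 minutes and resuspend each pellet to its supernatant's volume. Choose by background-subtracted fluorescence, supernatant/(supernatant + pellet). Not every lab sees this effect, so sonicate matched portions too. If mEGFP extracts fully both ways, a version that extracts well only with sonication is probably aggregating.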